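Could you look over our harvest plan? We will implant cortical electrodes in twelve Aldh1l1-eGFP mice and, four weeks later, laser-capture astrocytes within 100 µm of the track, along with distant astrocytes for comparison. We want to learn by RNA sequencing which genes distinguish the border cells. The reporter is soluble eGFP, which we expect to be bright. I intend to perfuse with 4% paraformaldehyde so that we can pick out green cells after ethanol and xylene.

Try an unfixed, sucrose-treated brain before you use paraformaldehyde. Fixation generally gives less and poorer RNA, which you can ill afford from a thin rim of cells, while simply freezing fresh brain tends to leave a faint reporter. With the preparation below, bright cortical microglia in CX3CR1-eGFP mice remain identifiable after xylene, and sections give an RNA integrity number (RIN) above 8 despite a night's soaking. Your astrocytes may show up less well, so begin with one extra implanted mouse.

1. Keep all solutions RNase-free and omit fixative. Perfuse with 20 ml of phosphate-buffered saline (PBS), followed by 20 ml of 20% sucrose in PBS.
2. Withdraw the electrode and leave the brain overnight in 30% sucrose in PBS in the refrigerator.
3. Freeze it in isopentane at −40 °C. Hold it at −80 °C for between one day and six months.
4. Cut 8-µm sections across the track at −25 °C. Store the slides at −80 °C and use them within two days.
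5. Put slides directly from the freezer into 70% ethanol for one minute. Follow with one minute each in 95%, 100% and 100% ethanol, then two five-minute xylene baths.
6. Vacuum-dry for at least an hour.
7. Now count identifiable astrocytes at 20×, both beside the track and far from it, and measure RIN from the sections. This is the deciding step, since a wet section won't tell you what you will see during capture.
8. Capture under controlled humidity within three hours of removal from the vacuum. Choose bright cells, clean stray tissue off the cap, and lyse as each session ends. Aim for about 400 cells per region per mouse for ultra-low-input sequencing.

Turn to light fixation only if you cannot find the astrocytes. If they are distinct in both regions and RIN is around 8 or better, harvest all twelve mice without fixative.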